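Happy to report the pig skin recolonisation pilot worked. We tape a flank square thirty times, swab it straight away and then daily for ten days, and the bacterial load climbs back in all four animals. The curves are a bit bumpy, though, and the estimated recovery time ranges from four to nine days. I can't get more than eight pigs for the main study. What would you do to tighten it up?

I'd put the effort into replication within each pig, because much of that bumpiness is probably sampling noise. Daily swabbing of one square also removes the population you're watching recover.

Strip a separate small square for each time point and swab each only once, with positions randomised and one set on each flank. Days 0, 1, 2, 4, 6, 8, 10 and 14 would capture the plateau in slower animals. Take a baseline before stripping and a neighbouring unstripped swab each time to track changes in pen exposure. If space or your approval limits the area, swab fresh subsections of one patch.

Fix the swabbing area with a template, and keep the buffer, stroke count, operator and time of day constant. Thirty tapes won't injure every pig equally, so strip to a consistent transepidermal water loss if you can. If you're using qPCR, add a spike before extraction to track losses.

Define recovery beforehand, for example as returning to within half a log of control skin. Estimate it from curves fitted to log load in one mixed model, treating the pig as the independent unit. Try curve fitting on the pilot first, since one noisy reading can shift a threshold crossing by days. Some of the spread will be real.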